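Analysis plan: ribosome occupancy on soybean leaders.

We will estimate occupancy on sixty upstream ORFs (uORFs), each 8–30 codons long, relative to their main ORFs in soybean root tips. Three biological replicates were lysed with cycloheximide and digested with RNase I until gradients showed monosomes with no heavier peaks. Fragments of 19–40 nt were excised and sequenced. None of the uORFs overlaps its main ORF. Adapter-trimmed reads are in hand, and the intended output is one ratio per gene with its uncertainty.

Calculate each ratio as per-codon footprint density on the uORF divided by per-codon density on the main ORF, pooling all periodic read lengths. This ordinary calculation is appropriate for these libraries.

Such ratios can come out too low when only 27–36 nt fragments are collected. That selection loses the roughly 21–25 nt footprints of ribosomes with vacant A-sites, which can be enriched near start codons and thus over much of a short uORF. Our slice ran from 19 to 40 nt and contains both classes. The gradients also left no disome peak to be discarded. We will therefore apply no correction and prepare no further libraries.

The work will proceed as follows.

1. Remove reads matching rRNA, tRNA and other structural RNAs, align the remainder, and keep unique alignments.
2. Check three-nucleotide periodicity by read length and establish P-site offsets at annotated start codons. Retain every length that behaves as a ribosome footprint.
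3. Record the length distribution in the routine quality report. Labs disagree on the abundance and placement of short footprints, so this check will establish our own share. A small share will not count against a library.
4. Count P-sites in each uORF and main ORF, using the same boundary rules for both, and divide by the number of uniquely mappable codons.
5. Apply a minimum read count chosen before viewing the ratios, and list genes below it as unquantified.
6. Compute the ratio separately in each replicate. Report the mean log2 ratio, its confidence interval and the three individual values.
7. Inspect coverage for each gene, flagging isolated out-of-frame stacks that may not come from ribosomes translating the uORF.

The final table will state the 19–40 nt window and describe the values as relative ribosome occupancy. They will not be presented as rates of protein synthesis, because slow ribosomes also raise density.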